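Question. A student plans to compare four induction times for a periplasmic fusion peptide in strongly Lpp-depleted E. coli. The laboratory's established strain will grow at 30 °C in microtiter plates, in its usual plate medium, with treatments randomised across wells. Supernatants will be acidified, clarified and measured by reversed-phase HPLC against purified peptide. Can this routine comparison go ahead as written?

Model answer. Edge wells may evaporate faster, but randomisation prevents that from systematically favouring one induction time.

A subtler issue is that the assay counts only what its extraction can release, so product behind a resistant covering would seem absent. With strong Lpp depletion in stirred tanks, acid treatment and HPLC can indeed miss nearly all the peptide, probably because it sits within outer membrane vesicles. Extra magnesium and calcium in reactor medium may stabilise them.

That failure belongs to reactor cultures, however. These cells will grow in microtiter plates and ordinary plate medium, where the assay remains usable even for a strain whose reactor samples fail. The student should go ahead, pelleting the cells, acidifying and clarifying each supernatant, and comparing the four induction times by their mean HPLC titers.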